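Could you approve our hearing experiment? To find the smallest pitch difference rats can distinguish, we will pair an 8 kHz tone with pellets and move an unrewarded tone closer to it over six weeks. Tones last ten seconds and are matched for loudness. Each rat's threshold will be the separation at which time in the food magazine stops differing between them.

I would hold off, because you are treating the loss of one sign as the loss of everything it represents. Narrow tests go silent when their target lacks the expected signature. Endotoxin assays, for instance, overlook mycoplasma, which are bacteria without the molecule being detected.

Your signature is waiting. A rat that comes to distinguish the tones through visit frequency or speed would be assigned worse hearing than it has.

Rats on the same schedule differ in which measure reveals discrimination, and can change over training. Report entries, time and latency at every separation. Also reverse latency, z-score the three across each rat's pooled trials, and calculate that rat's own first principal component, signed toward approach. Its value for estimating thresholds is untested, so count a separation as failed only when it and all three raw measures agree.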